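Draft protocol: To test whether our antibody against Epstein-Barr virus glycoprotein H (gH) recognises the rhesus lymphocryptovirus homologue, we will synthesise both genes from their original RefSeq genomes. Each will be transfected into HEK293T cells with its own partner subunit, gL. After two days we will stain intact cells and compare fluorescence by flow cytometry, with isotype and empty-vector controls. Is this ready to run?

Comments: Nonspecific staining would be most readers' first worry, and your two controls cover it. Less visible is the assumption that a database entry describes the real antigen. A made-to-order gene carries any flaw in its source, and a small in-frame flaw can leave a protein that looks normal on paper but is scarcely made.

Here scarce rhesus protein would give dim cells, which you would read as a failure to cross-react. Expect that shortage, because the original RefSeq rhesus gH has three extra bases near codon 614, probably from misassembly. The frame survives, but a cysteine is lost and expression is severely impaired. Overall similarity and parallel construction cannot assure you of comparable antigen levels without an independent check of the reference. Revise as follows.

1. Obtain the independent long-read sequence of the same strain.
2. Align both rhesus versions with several gH homologues, inspecting every difference, particularly around residue 614.
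3. Build the resequenced version, and give both species' constructs the same tag.
4. Express each with gL and compare unsaturated tag signals across a dilution series, normalised to total protein, since correction may not equalise them.
5. Interpret weak antibody staining only after confirming that the rhesus protein is made and reaches the surface.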